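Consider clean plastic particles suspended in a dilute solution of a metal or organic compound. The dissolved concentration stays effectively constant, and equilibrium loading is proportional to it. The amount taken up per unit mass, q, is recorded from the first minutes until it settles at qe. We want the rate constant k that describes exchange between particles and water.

Such curves arise as solute diffuses into initially empty polymer. Gradients are steep at first, producing a high flux. Only after diffusion layers develop does the rate approach k(qe − q).

Approximate this handover as exponential, with relaxation time τ. The initial rate r0 then fades as the steady-state term takes over:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

For t much greater than τ, only k(qe − q) survives, and integration gives:

q = qe − (qe − q0)exp(−kt)

The integration constant q0 carries the extra early uptake, so it need not vanish for clean particles. Setting it to zero makes k absorb that uptake, inflating it by up to roughly an order of magnitude despite small fitting errors.

Therefore, fit the second equation with q0 free, excluding (0,0), where it does not apply. Use the estimates to fit the first numerically from q(0) = 0, with positive parameters, several trial τ values and r0 ≈ q0/τ. Adopt the full model when it reliably eliminates systematic early misfit, and retain the simpler one when sampling missed the transient.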